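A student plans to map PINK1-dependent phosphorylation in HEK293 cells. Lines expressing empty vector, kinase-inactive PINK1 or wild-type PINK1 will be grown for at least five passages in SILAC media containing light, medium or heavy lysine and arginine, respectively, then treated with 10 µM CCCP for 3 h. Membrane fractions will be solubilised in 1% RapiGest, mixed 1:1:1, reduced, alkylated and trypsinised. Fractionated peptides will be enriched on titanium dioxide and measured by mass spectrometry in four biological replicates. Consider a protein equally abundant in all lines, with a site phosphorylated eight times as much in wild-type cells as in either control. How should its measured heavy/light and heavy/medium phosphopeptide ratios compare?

SILAC distinguishes the same peptide from three cultures by mass. Here, heavy represents wild-type PINK1, medium represents kinase-inactive PINK1 and light represents empty vector. Because the samples are mixed equally before digestion and enrichment, later losses affect all three forms alike.

Incomplete labelling could matter, since unlabelled peptide from wild-type cells would enter the light channel and selectively lower heavy/light. However, five passages at roughly two to three doublings each give at least ten doublings. This dilutes the original light protein to about 0.1% or less, even before turnover. At that level, the light signal would rise from 1 to about 1.01, giving a ratio of roughly 7.9 instead of 8, well within measurement scatter.

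With protein abundance equal across the lines, the phosphopeptide signals follow phosphorylation at the site, giving light, medium and heavy intensities of about 1:1:8. The heavy/light and heavy/medium ratios should therefore be essentially equal, both about 8, or 3 on a log2 scale.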